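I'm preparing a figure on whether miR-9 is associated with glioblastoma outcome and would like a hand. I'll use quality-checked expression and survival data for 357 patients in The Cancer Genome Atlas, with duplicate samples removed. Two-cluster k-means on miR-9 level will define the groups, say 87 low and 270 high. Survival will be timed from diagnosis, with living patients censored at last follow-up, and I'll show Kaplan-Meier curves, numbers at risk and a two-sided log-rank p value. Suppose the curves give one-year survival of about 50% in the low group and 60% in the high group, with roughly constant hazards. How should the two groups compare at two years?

With roughly constant hazards, the fraction surviving the second year matches the fraction surviving the first, so you can square your one-year values.

If the figure ended up misleading despite clean data, the likeliest unseen step would be the grouping, because miR-9 could track age, IDH status or tumour subtype. Your implied hazard ratio is ln(0.5)/ln(0.6), about 1.36, which is modest enough that such imbalances could plausibly contribute. However, they would explain why the groups differ without changing their survival. You're asking about association, so adjustment becomes necessary only if you claim independent prognostic value or causation. Your k-means split also ignores outcome, so it avoids the inflation that comes from hunting for the best survival cutoff.

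You should expect about 25% survival in the low group and 36% in the high group at two years. That is a gap of about 11 percentage points, with median survival near 12 and 16 months respectively. At most about 22 and 97 patients would be expected to remain at risk, with fewer after censoring, so the low group's estimate will be uncertain by roughly ten points either way. You can describe lower miR-9 as associated with shorter survival, provided the log-rank test supports it.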